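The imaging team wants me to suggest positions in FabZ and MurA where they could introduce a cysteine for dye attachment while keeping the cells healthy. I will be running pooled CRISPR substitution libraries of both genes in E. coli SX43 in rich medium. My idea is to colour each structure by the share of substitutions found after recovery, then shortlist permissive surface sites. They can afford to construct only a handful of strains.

Their strains must keep growing, so the sampling time behind my colours matters. Some substitutions present at recovery will be gone after more growth. Maps drawn that early would look more permissive than later ones, especially for FabZ, and I could recommend a cysteine that is on its way out of the pool.

I'll store the recovery DNA, expand overnight, and carry both libraries through about 15 generations, by which point losses mostly flatten. I need triplicate cultures, OD600 no higher than 0.5, and transfers large enough to avoid losing variants by chance. With samples at 0, 5, 10 and 15 generations and matched reads per variant, I can colour each position by the share of its designed edits still detected at the end. I'll also fit log frequency against generations, subtract the modal slope, and set aside survivors at least two standard deviations below zero.

This is a usable cutoff, with no proof that it judges viability better than recovery does. I may pass over viable slow growers, which is acceptable when the team wants healthy cells. I'll shortlist from the generation-15 maps and have each chosen cysteine mutant rebuilt individually.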